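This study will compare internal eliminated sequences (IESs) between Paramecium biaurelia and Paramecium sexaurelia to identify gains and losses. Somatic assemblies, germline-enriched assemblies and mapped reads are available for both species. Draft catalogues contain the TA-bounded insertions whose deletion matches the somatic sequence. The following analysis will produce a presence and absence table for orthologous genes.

Before scoring any absence, we will retest failed insertions and read-only junctions as tandem pairs, assembling locally where necessary. Nearly touching IESs collapse into one gap that fails single-deletion filtering, which could mimic evolutionary loss.

We will locate two close somatic TAs, separated by as little as one base, and seek them with their spacer within the germline segment. A split must yield two TA-bounded elements of at least about 26 bp, counting one TA each, whose removal reproduces the soma exactly. Because splitting lacks a benchmark, reads must support the spacer and both outer junctions.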